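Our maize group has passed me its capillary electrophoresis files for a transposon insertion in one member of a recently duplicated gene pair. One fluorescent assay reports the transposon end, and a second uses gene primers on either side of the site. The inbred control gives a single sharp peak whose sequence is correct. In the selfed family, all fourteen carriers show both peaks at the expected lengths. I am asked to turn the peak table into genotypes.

A sharp peak tells me a length, and the sister gene may give that same length. In the inbred, the perfectly matched gene can outcompete its duplicate. Once a long transposon interrupts both alleles, the duplicate may amplify instead, so counting peaks could hide every homozygote. Fourteen carriers without one has a chance of (2/3)^14, about 0.3%.

I will align the two genes, then sequence the gene-primer product from the carriers themselves, comparing diagnostic bases with both copies and the junction's genomic sequence. Target bases support one intact allele. Consistent sister-gene bases indicate a probable homozygote.

If the duplicate appears, I will redesign with more 3' mismatches against it, confirm that candidates lose the peak while heterozygous siblings retain it, and keep a homozygote as a negative control.

If all products are on target, I will suspect an abnormal insertion, test both junctions and look for another allele. A lethal deletion would be only a hypothesis. I can verify a key homozygote by junction PCR on about 16 unselected selfed progeny, all of which should be positive.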